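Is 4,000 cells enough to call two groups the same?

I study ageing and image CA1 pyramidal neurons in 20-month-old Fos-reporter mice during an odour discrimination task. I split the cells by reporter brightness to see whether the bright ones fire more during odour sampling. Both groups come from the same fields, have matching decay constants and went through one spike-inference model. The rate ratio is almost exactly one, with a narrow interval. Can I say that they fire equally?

Your groups are defined by Fos induction, which can go along with a change in how much fluorescence a spike produces. In CA1 slices, induced pyramidal cells give smaller transients than non-induced ones for identical spiking. Their decay times and intrinsic electrophysiology look alike, so your matching constants cannot rule this out. A single model probably misses more spikes in the bright group, and adding cells only narrows the interval around a biased value.

Your tie therefore hints that bright cells fire more, or pattern their spikes differently. Had their signal been higher, it would probably have understated the gap. Had it been lower, you could not have told which group fired more.

This rests on limited slice work in young mice of one line, and the mechanism is unknown, so test it in your old animals.

1. Prepare slices with your usual indicator and expression method. Record adjacent bright and dim cells in current clamp while imaging.
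2. Drive counted single spikes and bursts. At each count, compare peak ΔF/F, its integral and the decay.
3. Work out g = (bright integral per spike)/(dim integral per spike). There is no established value to borrow.
4. If signal grows about linearly with spikes, divide the bright-to-dim ratio of integrated ΔF/F per second during sampling by g. Purely as arithmetic, equal signals and g = 0.9 would mean about 11% more spikes. Carry the uncertainty through across mice, and quote a range if g shifts with spike count.
5. Add noise to those traces to match your task recordings, feed them to your model, and see what fraction of each group's spikes it finds. Its threshold may deepen the undercount.

Also show event rate, amplitude, duration and integral individually, since longer events can hide behind equal counts. Until you calibrate, say that inferred rates were similar but true firing may be higher in bright cells. Only electrical recording during the task can separate number from pattern.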